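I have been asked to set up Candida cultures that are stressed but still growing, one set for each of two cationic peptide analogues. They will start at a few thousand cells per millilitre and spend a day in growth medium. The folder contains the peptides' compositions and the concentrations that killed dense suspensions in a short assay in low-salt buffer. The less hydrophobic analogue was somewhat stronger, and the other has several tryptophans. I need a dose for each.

My first thought is to multiply both values by ten to allow for salt. But that assumes they suffer equally. The less hydrophobic analogue could need some thirty times its buffer value to stop growth. The tryptophan-rich one may lose so little that fewer cells, longer exposure and an easier endpoint make up the difference. Tenfold could then leave me no culture.

So I need two separate decisions. I will see which peptide still kills in phosphate-buffered saline. Then I will run twofold dilutions from 0.4 to 100 μM under my final culture conditions, find where each cuts XTT reduction by 90%, and start at a quarter to a half of that.

Without time for this, I would give a likely salt-tolerant peptide a quarter to a half of its buffer killing concentration, and a sensitive one 8 to 15 times its own. Little evidence backs those factors. Either way, I will keep a parallel dilution plate and confirm substantial but reduced growth, with mostly intact membranes, before harvesting.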